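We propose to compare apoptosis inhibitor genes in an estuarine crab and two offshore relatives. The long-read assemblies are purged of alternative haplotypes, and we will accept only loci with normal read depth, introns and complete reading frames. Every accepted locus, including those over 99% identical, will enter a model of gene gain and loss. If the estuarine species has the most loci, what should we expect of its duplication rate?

Review: Alleles counted twice are the customary objection, but purging and the depth filter deal with that. My concern is that nearly identical genes will be scored without asking how much DNA was copied with them. When a large element multiplies, everything aboard multiplies too, and an annotation lists each passenger as a separate gene.

In whiteleg shrimp, a large integrated DNA virus carries apoptosis inhibitor genes, complete with introns. Whether these crabs have anything similar is unknown, but such genes would pass all your filters. Expect the model to return a higher estuarine rate, whether the extra loci are crab duplicates or one viral gene inserted many times.

Please identify the repeated unit before fitting anything. Align the flanks of the near-identical loci. If similarity runs through neighbouring genes, extend a consensus to both termini, allowing hundreds of kilobases, and use profile searches to look for viral polymerase, capsid and envelope genes. Map it back, divide the nonoverlapping matched length by the consensus length, and compare that copy number with the size of the gene clade. Confirm that each member lies inside the element. Do this in all three crabs, and leave virus-borne copies out of the model.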